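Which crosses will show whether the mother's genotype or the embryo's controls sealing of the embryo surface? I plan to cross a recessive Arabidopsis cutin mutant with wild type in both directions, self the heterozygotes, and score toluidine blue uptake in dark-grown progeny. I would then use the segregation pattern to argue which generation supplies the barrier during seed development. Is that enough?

Those crosses are useful, but seedling scores could track the inheritance of a leak detectable only after germination. Some Arabidopsis cutin-biosynthesis defects, one at minimum, give permeable seedlings despite roughly wild-type embryo staining.

First stain dissected, fully expanded, immature embryos of both parental lines, with ale1-4 as a leaky control. Match their stages, since wild type admits progressively less dye from mid torpedo. If the parents look alike, retry fresh embryos with longer staining. Proceed with the crosses only if parental embryos differ, and score the progeny as embryos too.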